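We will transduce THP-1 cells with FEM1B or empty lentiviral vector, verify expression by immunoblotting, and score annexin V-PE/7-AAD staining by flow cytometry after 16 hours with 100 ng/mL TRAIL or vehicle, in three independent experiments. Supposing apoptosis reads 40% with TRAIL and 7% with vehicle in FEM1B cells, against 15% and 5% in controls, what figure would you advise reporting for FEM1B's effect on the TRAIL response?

The obvious reading is that FEM1B sensitises THP-1 cells to TRAIL. TRAIL raises apoptosis by 33 percentage points in FEM1B cells (40 minus 7) and by 10 in controls (15 minus 5). FEM1B's effect on the response is the difference, 23 percentage points. Simply comparing 40% with 15% would fold in the small difference already present without TRAIL.

What could undo this is FEM1B overexpression killing cells by itself, so that the higher figure merely combined two independent causes of death. The vehicle arms show how large that contribution is. Basal apoptosis rises only from 5% to 7%. In controls, TRAIL kills 10 of every 95 otherwise surviving cells, or about 10.5%. If it acted equally on FEM1B cells, the expected total would be 7% plus 10.5% of the remaining 93%, or about 17%. That is far below 40%, so basal toxicity cannot explain the result. Correcting both groups for their available live cells gives TRAIL-specific apoptosis of about 35.5% against 10.5%, which tells the same story. Lentiviral exposure and staining are shared by both groups.

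For the report, calculate the difference between the two vehicle-subtracted responses within each experiment, then give the mean of those three values with its 95% confidence interval. The matching test is the vector-by-treatment interaction in a two-way ANOVA with experiment as a block. The four means alone cannot supply that interval or a P value. Show all four conditions with their individual points, and state whether apoptosis includes both the 7-AAD-negative and 7-AAD-positive annexin V-positive cells.

The straightforward reading holds. Report that FEM1B overexpression increased TRAIL-induced apoptosis by 23 percentage points, from 10 to 33 points above vehicle (about 3.3-fold), after 16 hours at 100 ng/mL.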